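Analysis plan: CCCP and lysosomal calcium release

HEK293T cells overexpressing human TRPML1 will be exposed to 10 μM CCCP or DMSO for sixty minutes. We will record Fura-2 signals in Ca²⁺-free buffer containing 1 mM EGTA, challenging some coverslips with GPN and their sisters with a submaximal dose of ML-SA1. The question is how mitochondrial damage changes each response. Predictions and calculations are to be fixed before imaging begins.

We predict that GPN peaks will fall while ML-SA1 peaks rise. Release scales roughly as channel number × open probability × driving force. Sustained ROS exposure increases TRPML1 opening, which partly drains lysosomes yet can accelerate agonist-evoked release, even with overexpression. Predicting from store content alone would miss this.

For each probe, we will calculate the treated-to-vehicle ratio of baseline-subtracted peaks. A GPN ratio below one with an ML-SA1 ratio above one will be taken to suggest a sensitized, tonically active channel. Leak will remain an inference, and severe depletion could erase the enhancement.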